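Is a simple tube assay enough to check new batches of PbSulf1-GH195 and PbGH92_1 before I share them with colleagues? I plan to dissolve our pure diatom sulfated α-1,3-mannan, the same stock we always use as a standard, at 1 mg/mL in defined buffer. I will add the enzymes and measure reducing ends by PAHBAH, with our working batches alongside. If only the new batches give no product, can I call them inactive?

Your substrate is pure mannan at 1 mg/mL in defined buffer, and that makes the simple assay the right one.

Negatives with these Polaribacter enzymes need more care when the sample is unpurified Conticribra weissflogii medium. There, going on anecdote alone, they can give no product even though they work after anion-exchange enrichment. Inhibition by other sulfated glycans is one guess, and too little mannan is another. Such samples call for enrichment, a spike and a sensitivity check. Your tubes contain no exudate, and the substrate is at the standard concentration, so a column would only waste some of it.

Go ahead as follows.

1. Prepare the mannan in 10 mM MOPS at pH 7.5, with 500 mM NaCl and 3.5% sea salts. Use one solution for all the tubes so that the enzyme batch is the only difference.
2. Set up replicate digests with the new pair and with the working pair. Use 0.01–0.1 mg/mL of each enzyme, matching concentrations between batches.
3. Pair each new enzyme with its working partner too. This shows which preparation is at fault if the new pair performs badly.
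4. Include heat-inactivated controls, and incubate everything for the same time at your usual temperature.
5. Run PAHBAH and subtract the controls. The response is linear in reducing ends, so you can compare batches directly, preferably at an early time before substrate runs short. You don't need PbSulf2, since you aren't measuring free mannose.
6. For visual confirmation, run a fluorophore-assisted carbohydrate gel. PbSulf1-GH195 alone gives an oligosaccharide ladder, and adding PbGH92_1 gives a mannose-6-sulfate band.

If the working batches fail too, check the buffer and reagents. If they give product and a new batch does not do its part, conclude that it is inactive under these conditions and make it again. If old and new match, hand them out.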